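An inducible viral polymerase can test how well silenced yeast DNA is shielded from transcription. Two hours after induction, the shielding looks strong. Under continuous induction it looks feeble, possibly because the enzyme exploits brief openings over many generations.

In fly larvae, blocking the trafficking protein dynamin traps fat in the gut within hours. A day later the droplets have dwindled, possibly because uptake fails too. In both experiments, a slower process wears away the result before a late observer sees it.

**Exercise**

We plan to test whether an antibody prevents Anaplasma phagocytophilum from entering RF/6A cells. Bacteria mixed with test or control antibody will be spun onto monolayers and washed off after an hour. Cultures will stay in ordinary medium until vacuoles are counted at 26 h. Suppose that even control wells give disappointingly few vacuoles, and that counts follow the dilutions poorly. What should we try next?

**Solution**

Entry is settled early but scored a day later, which gives other events time to rewrite the record. Inoculation corresponds to induction, and vacuoles to the fat droplets that appear and then go. Sparse controls could therefore follow perfectly good entry. Blaming the inoculum might waste another experiment, and the antibody would still be judged against a depleted baseline.

The parallels cannot supply the mechanism or timing. In RF/6A cells, vacuoles begin discharging their bacteria at about 18 h. Primary vacuoles vanish, small secondary ones appear, and the net count at 26 h is about fourfold low.

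The yeast and fly experiments call for earlier sampling, but here the better-supported remedy is to stop the loss. Repeat with 105 µM chloramphenicol added to all wells at 16 h, and fix at 24–26 h with the drug still present. Control vacuoles should be full, and their number should halve with each twofold dilution. Confirm this before calculating inhibition.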